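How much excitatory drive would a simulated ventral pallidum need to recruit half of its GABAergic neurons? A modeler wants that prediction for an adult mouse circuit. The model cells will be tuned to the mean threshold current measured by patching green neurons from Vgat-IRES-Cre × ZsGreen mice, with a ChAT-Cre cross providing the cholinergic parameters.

The reporter is inherited, so green marks recombination at any age. This Vgat cross can label most cholinergic neurons, though the evidence covers only this reporter in two regions. If a fraction f of patched cells is cholinergic, with mean threshold C, the measured mean is (1 − f)G + fC. It misses the GABAergic mean G by f(C − G), biasing the prediction. Adult Cre-dependent virus makes f small. ChAT-Cre crosses usually already match virus. Labs' results vary, so stain for ChAT, expecting little overlap after injection, and fit G from virally labeled Vgat cells.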